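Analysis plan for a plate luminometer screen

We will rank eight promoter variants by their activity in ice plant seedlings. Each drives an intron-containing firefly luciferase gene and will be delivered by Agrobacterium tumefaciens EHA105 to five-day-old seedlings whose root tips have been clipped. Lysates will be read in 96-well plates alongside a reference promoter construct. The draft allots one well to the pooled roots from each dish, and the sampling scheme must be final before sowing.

Choose the tissue by comparing organs before the screen begins. Divide one batch infected with the reference construct into cotyledons, hypocotyls and roots, lyse equal amounts, and read them on the luminometer. The intron keeps residual bacteria from contributing luciferase activity.

Root-only wells risk making functional promoters look dead. With EHA105 and pBISN1, clipping the root tip makes GUS staining more frequent among three- to five-day-old ice plant seedlings, but the stain lies chiefly in cotyledons and does not appear in roots. Cotyledons are thus the first tissue to try, although that pattern is not established for other promoters or for luminescence.

Why would a root wound favour staining elsewhere? It may be that wound compounds stimulate the bacteria while each tissue's susceptibility sets where expression occurs. It is also possible that roots take up the DNA but express GUS too weakly to stain. Our choice does not depend on which explanation holds, since either way we need tissue with detectable expression. All eight variants will be ranked in the organ that gives the brightest reference signal.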